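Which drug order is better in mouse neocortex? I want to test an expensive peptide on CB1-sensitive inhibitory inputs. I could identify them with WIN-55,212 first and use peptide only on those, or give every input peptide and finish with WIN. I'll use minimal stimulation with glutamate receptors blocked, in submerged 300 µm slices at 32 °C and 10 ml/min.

Best answer. Polysynaptic contamination is the obvious worry, but your glutamate blockers take care of it.

The choice turns on a lipophilic probe that has only to reveal a response. Long exposures make such probes hard to remove, probably through uptake into tissue, whereas a partial response may be both sufficient and reversible. Prolonged WIN would leave your inputs suppressed and could mask the peptide's action, but putting it last wastes peptide.

I'd try WIN first, briefly. In rat CA1 under your conditions, 1 µM for 2 minutes reduces sensitive IPSCs by about 40%, and they recover after roughly 5 minutes of plain washing. The evidence is thin and may not transfer to mouse cortex, so pilot that exact pulse without peptide or antagonist. You should see a dip beyond baseline variability, followed by a stable return. If so, screen first and require recovery in every cell. If not, put WIN last.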